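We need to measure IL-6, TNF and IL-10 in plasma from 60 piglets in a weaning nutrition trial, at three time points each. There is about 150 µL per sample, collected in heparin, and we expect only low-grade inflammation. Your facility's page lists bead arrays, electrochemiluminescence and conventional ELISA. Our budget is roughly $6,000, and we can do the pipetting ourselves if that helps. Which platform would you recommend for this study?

I'd choose electrochemiluminescence, provided porcine assays for all three cytokines are available within your budget. With low-grade inflammation, concentrations may be in the low tens of pg/mL or below, so sensitivity matters most. Multiplexing also suits your volume, typically using 25 to 50 µL per well. Confirm pig reactivity for each analyte, since human assays cannot be assumed to work.

Your 180 samples need five plates in duplicate, or three as singles, plus a pilot plate. Get a quote including reader charges, because six plates could exceed $6,000, especially with custom development. Doing the pipetting helps, but reagents will dominate the cost. If necessary, keep all the piglets and run singles with about 20% duplicated.

Before committing, test 12 to 16 samples spanning treatments and time points, plus a positive control such as plasma from LPS-stimulated pig blood. Check dilution linearity and spike recovery in your heparin plasma, aiming for 80 to 120%. I'd proceed if at least 80% of samples exceed the lower quantification limit.

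A porcine bead array is the better choice if electrochemiluminescence needs custom development or costs too much. Ready-made panels cover all three cytokines, but run the same pilot, as baseline values may be unquantifiable. Conventional ELISAs usually take 50 to 100 µL per well for each cytokine, so I'd reserve them for measuring your single most important one if both multiplex options fail.

For the main run, use one kit lot, keep each piglet's three samples together, balance treatments across plates and include a pooled control on each. Spin thawed plasma at 10,000 g for five to ten minutes to remove fibrin. At first thaw, set aside 20 µL for haptoglobin or pig-MAP, which can reveal mild inflammation even when cytokines are barely detectable.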